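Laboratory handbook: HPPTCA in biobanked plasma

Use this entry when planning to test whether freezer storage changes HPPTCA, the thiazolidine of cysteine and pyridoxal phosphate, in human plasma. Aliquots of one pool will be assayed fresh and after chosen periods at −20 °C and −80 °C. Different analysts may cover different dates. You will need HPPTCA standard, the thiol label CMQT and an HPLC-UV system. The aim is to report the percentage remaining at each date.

Hold every sample and calibrator for five hours at room temperature after adding CMQT and acid, on every assay date. The HPPTCA peak rises for about that long, then is stable for at least 48 hours. Hurrying a thawed aliquot onto the column can therefore mimic a storage loss, while hurrying the calibrators can conceal one. Cysteine barely shifts during the rise and will reveal neither error.

Why is HPPTCA so slow? Its sulfur is held in a ring. Probably the acid opens that ring and the remaining CMQT captures the sulfur, though the reaction may just be slow whether or not acid is present. The hold is needed on either explanation.

1. Prepare calibrators from aqueous stock kept dark at 4 °C for no more than four hours. The 48-hour stability applies only to the labelled derivative.

2. At room temperature, mix 50 µL plasma or calibrator with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Leave for 15 minutes to reduce disulfides.

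3. Add 10 µL of 0.1 M CMQT and allow five minutes, which labels the free thiols.

4. Add 10 µL of 3 M perchloric acid to precipitate protein. Write down the time so that anyone can finish the batch.

5. Keep the unspun tubes at room temperature for five hours to develop the peak. Time spent thawing or standing without label does not count.

6. Spin for ten minutes at 4 °C to clear the protein.

7. Run the supernatant on C18 with 0.1 M trichloroacetic acid, pH 1.7, and an acetonitrile gradient, detecting at 355 nm. An uncooled tray is suitable because the signal is now stable.

8. Calculate 100 × stored concentration ÷ fresh concentration. Both values must reflect complete development, so use this same schedule from the fresh baseline onwards.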